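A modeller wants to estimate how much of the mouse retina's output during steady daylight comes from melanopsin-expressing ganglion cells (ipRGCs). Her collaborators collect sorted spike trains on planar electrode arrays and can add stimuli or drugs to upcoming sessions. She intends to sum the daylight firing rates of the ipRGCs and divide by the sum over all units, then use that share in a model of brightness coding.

The usual approach labels ipRGCs by their responses to 10 s steps under synaptic blockade, but that omits roughly two thirds of candidates from her numerator.

Approximate firing as r = k × max(0, S + M − T), with gain k, synaptic drive S, melanopsin drive M and threshold T. Blockade removes S, leaving only cells with M > T, probably mostly M1.

If S instead stays equal between two lights and keeps the cell above threshold, Δr = kΔM, exposing weak input. Therefore, before drugs, interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, matched for both cone opsins and both saturating rods. Melanopsin is slow, so require greater firing in the last 5 s or next 10 s (p < 0.0025), without an equivalent difference in the first 0.5 s.

Strongly driven cells usually fail this comparison, probably through persistent firing or depolarization block. Hence run blockade afterwards and **sum rates over the union of both sets**.

Membership remains putative, and evidence across laboratories conflicts. She should calculate the same share in melanopsin knockouts to gauge contamination.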